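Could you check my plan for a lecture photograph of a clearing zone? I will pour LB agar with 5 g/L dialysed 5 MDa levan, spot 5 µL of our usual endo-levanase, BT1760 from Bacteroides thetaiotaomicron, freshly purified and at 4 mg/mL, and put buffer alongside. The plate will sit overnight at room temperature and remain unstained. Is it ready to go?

You are relying on something that follows the reaction, and that can mislead whenever the reaction happens without it. Young brain organoids, for example, can make the hormone T3 in tissue assays yet release none detectably into their medium.

With levan, the gap opens when cleavage stops short of transparency. E. coli expressing endo-levanase produces a wide turbid halo, probably through partial digestion. That is why people screening colonies accept cloudy or clear zones and confirm them by thin-layer chromatography of plugs.

Your drop, however, delivers 20 µg of purified enzyme, and that dose does give a clear centre on this agar. The turbid border around it will not spoil the picture. Go ahead as written, and photograph the clear zone beside the buffer spot in the morning.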